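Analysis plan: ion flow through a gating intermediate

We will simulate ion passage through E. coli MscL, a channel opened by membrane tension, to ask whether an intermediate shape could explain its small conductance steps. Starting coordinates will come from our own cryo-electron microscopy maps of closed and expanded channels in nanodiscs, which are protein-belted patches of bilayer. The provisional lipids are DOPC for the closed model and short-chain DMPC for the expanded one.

Sample choice. We will replace DMPC with long, saturated DSPC. In nanodiscs, E. coli MscL stays closed in both provisional lipids, so we would otherwise simulate the closed pore twice. DSPC yields flattened, partly expanded channels.

Preparation. His-tagged channel, untagged MSP1D1 belt protein and detergent-solubilized lipid will be incubated at a molar ratio of 1:1:80 for 40 minutes at room temperature. Overnight Bio-Bead treatment at 4 °C will remove detergent, and nickel affinity will isolate occupied discs.

Screening. Full collection requires pilot side-view averages showing flattening in DSPC but not DOPC. Poor averages, or flattening in both, will trigger a review of disc quality. Two closed samples will prompt an attempt at lipid removal with cyclodextrin.

Modeling. We will sort particles by degree of expansion before building coordinates. The best-resolved DSPC state has a pore consistent with partial conduction, far short of full opening. Because the maps may not locate side chains, we will restrain the helices to the density, simulate several side-chain arrangements and report a range of conductances.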